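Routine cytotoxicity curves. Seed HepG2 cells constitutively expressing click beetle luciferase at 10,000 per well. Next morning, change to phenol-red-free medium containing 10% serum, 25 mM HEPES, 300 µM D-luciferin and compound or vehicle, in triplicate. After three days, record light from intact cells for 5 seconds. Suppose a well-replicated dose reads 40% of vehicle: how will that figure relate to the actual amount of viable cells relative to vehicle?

Let's imagine that 40% turned out to be wrong, even with tight replicates and healthy vehicle wells. Total light is cell number multiplied by light per cell, so the hidden failure would be a difference in light per cell between treated and vehicle wells.

Could substrate supply do that over three days? Assuming 100 µL per well, we have 30 nmol of luciferin, or roughly a trillion molecules per cell even after a couple of doublings. The reaction consumes very little of that. Slow chemical decay affects both sets of wells and largely cancels in the ratio. HEPES limits pH drift during reading, and click beetle luciferase's colour is relatively insensitive to pH anyway.

Could the compound itself change brightness? It might inhibit or stabilise luciferase, alter the promoter's activity, or affect luciferin transport, and vehicle wells would reveal none of these. For fully viable wells to read 40%, though, each cell would have to dim by 60%, and even a true value of 60% would need dimming by a third. Particular compounds can do this, but nothing here points to one. Expression is constitutive, and dead cells lose their ATP and stop emitting, so the signal ordinarily follows the living population. Stressed survivors may be somewhat dimmer, which would usually shift the estimate modestly.

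We should therefore read 40% as roughly 40% of the vehicle's viable cell amount, and the protocol can stand. That doesn't mean 60% of the cells died, because slower growth over three days also leaves fewer cells. If a particular compound is a suspected luciferase or expression inhibitor, or its wells look full despite low light, we can check that dose with a live-cell count.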